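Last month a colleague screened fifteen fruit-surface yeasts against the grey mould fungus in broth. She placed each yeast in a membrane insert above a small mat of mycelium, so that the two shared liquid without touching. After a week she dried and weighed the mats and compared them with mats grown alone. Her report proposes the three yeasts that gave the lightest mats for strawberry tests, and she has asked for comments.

The weights show reduced growth, but dead hyphae have mass too. A heavy mat could have been killed late in the week, and a light one could have been perfectly viable. Drying removed the chance to find out, so the twelve rejected yeasts may include the best killers.

I recommend a repeat in which an equal piece of every mat is rinsed and placed on fresh agar before the remainder is dried. Once pieces from the fungus-only wells are growing strongly, express each piece's outgrowth as a percentage of theirs. Absent growth suggests killing, while normal growth shows reversible suppression. Flag pieces that yield yeast, as continuing antagonism can imitate death.

The repeat needs two or more grey mould strains, each in triplicate, because susceptibility to killing varies. It also needs a non-antagonistic yeast to show how much weight is lost simply through sharing broth.

She should then put first the yeasts that leave one strain with little or no regrowth and reduce the others' mass more than that control does. A strong reversible inhibitor should accompany them onto fruit, where killing has no proven advantage.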